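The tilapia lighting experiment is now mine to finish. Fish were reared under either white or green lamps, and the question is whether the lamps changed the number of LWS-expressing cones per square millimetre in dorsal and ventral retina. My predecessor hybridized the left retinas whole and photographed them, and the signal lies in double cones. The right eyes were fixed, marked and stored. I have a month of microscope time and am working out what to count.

The usual route would be to count labelled cells in the photographs, but that measures only what survived processing and took up probe. Hybridization seems to dislodge photoreceptors unevenly, so I could mistake a damaged ventral patch for a response to green light.

I will use the left retinas to learn which cells express LWS, checking fluorescence against brightfield in intact areas throughout. I must do this separately for each lamp, because lighting can alter expression.

If virtually every double cone has exactly one positive member, my answer is the pair density in the unhybridized right retinas. I will count pairs at roughly 200 systematic random sites in each and divide by frame area in mm².

If the positive share varies, I can try multiplying pair density by mean positive members per intact pair in the matching left region. That extension is untested, and requires symmetrical eyes and trustworthy negatives.

Support for the loss explanation is limited, so I will also compare labelled and morphological densities regionally, remembering that shrinkage can disguise a deficit.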